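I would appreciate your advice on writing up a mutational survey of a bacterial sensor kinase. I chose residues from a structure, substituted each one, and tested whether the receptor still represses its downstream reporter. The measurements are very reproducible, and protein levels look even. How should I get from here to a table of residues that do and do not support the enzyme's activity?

Your "do not" column needs a direct autophosphorylation assay, because repression can remain complete after much of the activity is gone. Reproducibility and even protein levels cannot detect that.

Start by purifying the mutants that still repress. Follow their labeling with [γ-32P]ATP at early, linear times, at least in triplicate, beside wild type and a phosphoacceptor-histidine mutant. Express each background-corrected rate per protein as a fraction of wild type's, and count clearly slower variants as important. If purification is impossible, write that those mutants control the reporter and their kinase activity is unknown.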